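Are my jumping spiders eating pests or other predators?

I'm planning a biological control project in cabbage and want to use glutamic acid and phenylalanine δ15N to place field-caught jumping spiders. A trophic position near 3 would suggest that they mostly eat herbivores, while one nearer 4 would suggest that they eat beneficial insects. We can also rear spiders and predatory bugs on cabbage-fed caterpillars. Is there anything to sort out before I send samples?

Your predator is a spider, and that could change the conversion. The usual formula, TP = 1 + (Δ + 8.4) / 7.64 for a C3 crop, assumes that Δ, glutamic acid minus phenylalanine δ15N, grows by 7.64‰ at each step. Wolf spiders and long-jawed orb weavers beside streams seem to add only about a quarter of that. If yours do likewise, an animal at level 4 would read about 3.25, and you could mistake it for a pest specialist.

Low enrichment hasn't been established across families or habitats, so put your rearing setup to use. Raise several spiders and bugs entirely on the caterpillars, analyze all three, and subtract the caterpillars' mean Δ from each predator's. The bugs show whether another predator responds similarly to the same food.

The alternative formula counts one spider step separately, at a working value of 1.89‰:

TP = 2 + (Δ + 8.4 − 1.89) / 7.64

Should your spiders' increase be ambiguous or close to 7.6‰, present both calculations. Should it be close to 2‰, use the alternative to judge what the field spiders eat.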